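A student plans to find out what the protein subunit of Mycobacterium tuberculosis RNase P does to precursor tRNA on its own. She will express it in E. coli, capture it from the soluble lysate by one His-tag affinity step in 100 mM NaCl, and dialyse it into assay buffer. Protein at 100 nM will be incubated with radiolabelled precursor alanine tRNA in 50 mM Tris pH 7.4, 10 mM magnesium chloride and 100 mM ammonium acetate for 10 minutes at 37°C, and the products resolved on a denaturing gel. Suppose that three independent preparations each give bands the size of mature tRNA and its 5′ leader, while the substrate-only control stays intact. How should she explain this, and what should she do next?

Bacterial RNase P cuts with its RNA subunit. The small, basic protein assists catalysis and can partner RNase P RNAs from other species. In E. coli it can therefore bind the host's M1 RNA, which one affinity step in 100 mM NaCl is unlikely to remove. Even a trace of this hybrid enzyme could process radiolabelled substrate.

The cleavage most likely reflects co-purified host RNA. All three preparations would share it, and the substrate-only control cannot reveal it. She should test for M1 RNA by RT-PCR, then repurify using high salt or urea and cation exchange. Micrococcal nuclease pretreatment, stopped with EGTA, should abolish cleavage, and adding back RNase P RNA should restore it.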